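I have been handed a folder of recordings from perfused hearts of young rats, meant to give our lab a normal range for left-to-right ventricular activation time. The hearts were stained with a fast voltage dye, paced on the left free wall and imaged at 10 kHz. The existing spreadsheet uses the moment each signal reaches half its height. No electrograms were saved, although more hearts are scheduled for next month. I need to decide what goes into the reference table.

Before averaging anything, I need to know whether each upstroke represents one wavefront. In mice paced this way, the thin right wall often gives a fast rise followed by a slow climb, probably from the septum beneath it. That extra height moves the halfway point about 2 ms later. A young rat's wall might do the same, and I would be building the error into our definition of normal.

First, I will confirm that the files retain their full time resolution. The dye and frame rate are suitable, but heavy smoothing could hide a second phase.

Second, I will sort minimally filtered upstrokes into uniform rises, slow feet followed by fast rises, and fast rises followed by slow phases. Then I will plot the classes on the heart. This is the check that matters most: if the third class coincides with the late territory, I cannot take the spreadsheet at face value. If all the rises are uniform, it can stand.

Third, I will retime both ventricles at the maximum Savitzky–Golay derivative. I want the shortest window that holds the peak steady, and I must see that peak sitting on the initial fast phase.

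Fourth, I will map half-height time minus derivative time and redo the regional delays and velocities. Any delay that shrinks depends on my criterion. In mice, retiming removes only about half the error, so a remaining millisecond could still be false.

Fifth, I will request unipolar electrograms alongside next month's imaging. At each electrode, the error is the mean time of the surrounding optical sites minus the time of the steepest electrical downstroke. I will summarize by region and shape, since pooling would dilute a local bias. Uniform sites should come out near zero.

The mouse figures have little evidence behind them and may not transfer, so I will subtract no fixed amount. For now, the table gets both timings, with any 1–2 ms lag at two-phase sites marked as unconfirmed.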